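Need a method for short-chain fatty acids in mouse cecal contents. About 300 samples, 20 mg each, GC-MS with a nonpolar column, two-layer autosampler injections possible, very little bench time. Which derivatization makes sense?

I would use MTBSTFA in a two-layer injection. Its TBDMS esters tolerate moisture better than TMS esters and move acetate clear of the solvent front on a nonpolar column.

Homogenize each 20 mg sample in 200 µL of cold water containing labeled acetate, propionate and butyrate. Add 20 µL of 5 M HCl, check that the pH is 2 or below, and extract with 500 µL of MTBE. Centrifuge, dry the upper layer over sodium sulfate and transfer it to a vial. Never evaporate it, because the acids are volatile.

Start with 1 µL each of extract and MTBSTFA, a wool liner at 250 °C and a 20:1 split. Hold the oven at 50 °C for two minutes, ramp at 10 °C/min to 170 °C, then bake out at 290 °C. Monitor m/z 117 for acetate, 131 for propionate, 145 for the butyrates and 159 for the valerates, plus the labeled ions.

Before committing, compare a pooled extract with 100 µL of it heated with 20 µL of MTBSTFA at 60 °C for 30 minutes. If the layered injection is weak or erratic, derivatize whole racks that way. If drying is the bottleneck, propyl chloroformate in propanol and pyridine works directly in water, with more pipetting.

Run extracted calibrators, a pooled QC every ten samples and blanks in every batch, as acetate background is common.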